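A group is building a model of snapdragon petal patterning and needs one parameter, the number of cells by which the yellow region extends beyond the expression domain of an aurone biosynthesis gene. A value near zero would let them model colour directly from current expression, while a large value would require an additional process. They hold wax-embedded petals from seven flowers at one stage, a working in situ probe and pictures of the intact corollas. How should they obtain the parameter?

Start with a row of epidermal cells, numbered outwards from the yellow region. Let P be the last yellow cell and E the last expressing cell. The required offset is d = P − E.

This subtraction only works if both positions share a coordinate system. A corolla picture gives P on a curved, living surface, whereas hybridization gives E in a shrunken slice. Their difference contains d plus unknown errors from curvature, shrinkage and the location of the cut. Adding flowers will not remove a systematic error.

Now follow the pigment through preparation. The tissue is fixed, dehydrated, embedded, cut, dewaxed and hybridized. Solubility suggests that colour should leave at the beginning, but snapdragon aurone and anthocyanin can remain until dewaxing and the treatments after it. There is thus an interval when the slice already exists and still shows P. **The section must be photographed in that interval, while it is in wax.** The procedure follows from this.

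1. Cut across the yellow edge, mount and dry. Confirm under brightfield that colour occupies the expected layer and agrees between adjacent sections.
2. Record every section at fixed exposure and white balance, noting orientation. Inspect the images before proceeding.
3. Dewax, hybridize alongside a sense control, and record the same fields.
4. Register each pair on anatomical features. Registering on the two edges would set d to zero by construction.
5. Measure the mismatch at unused landmarks, in cell widths, and call it e.
6. Mark P and E independently and calculate d. Treat |d| < e as unresolved.
7. Average within flowers, then give the model the mean across flowers, its spread and e.

This reasoning assumes that retained pigment stays in place, which has not been measured. Compare with fresh tissue before trusting a few cells, and revert to landmarked fresh photographs if colour is absent or smeared. Finally, pigment can outlive RNA, so the additional process could simply be earlier expression.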